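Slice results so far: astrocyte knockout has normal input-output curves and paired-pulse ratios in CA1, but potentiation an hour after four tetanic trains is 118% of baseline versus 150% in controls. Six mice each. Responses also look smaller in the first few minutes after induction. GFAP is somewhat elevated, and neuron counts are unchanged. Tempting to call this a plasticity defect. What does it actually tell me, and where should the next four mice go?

You have reduced LTP under this protocol, but the early gap suggests weaker induction, possibly because transmission fails during the trains. Normal single and paired responses don't test sustained demand. Elevated GFAP leaves reactive astrocytes as a possible contributor, even without neuron loss.

1. Before using any mice, analyze the tetanus recordings for rundown within and between trains, and compare each mouse's potentiation at 60 minutes with its early value. Greater rundown suggests failing transmission, while proportionally similar decay afterward argues against a maintenance defect.

2. Use two knockouts and two littermate controls, recorded blind. In one slice each, deliver your usual trains in 50 µM D-AP5 and follow recovery for 15 minutes. Deeper depression or slower recovery would show a deficit independent of NMDA receptor-dependent LTP. A shrinking fiber volley points toward excitability and potassium handling.

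3. In the remaining slices, compare your standard protocol with a gentler one, such as five theta bursts. Rescue suggests that plasticity is intact but the tetani overwhelm the tissue. If train responses are normal, try 10 to 50 µM D-serine instead, in both genotypes, to test for insufficient NMDA receptor coactivation.

Two mice per genotype is a pilot, so use it to choose what to replicate. For now, report "reduced tetanus-induced potentiation with normal basal transmission."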